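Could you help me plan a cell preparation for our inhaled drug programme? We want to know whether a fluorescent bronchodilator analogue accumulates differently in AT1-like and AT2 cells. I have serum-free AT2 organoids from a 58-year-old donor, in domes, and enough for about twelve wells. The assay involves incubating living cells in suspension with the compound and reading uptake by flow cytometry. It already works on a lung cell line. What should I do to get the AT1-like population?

Add a LATS inhibitor to the expansion medium you already use, and take nothing out. That choice matters most. Many recipes also remove the Wnt activator and growth factors, but AGER can be induced with them present. Their removal during LATS inhibition can make adult organoids dense, vacuolated and extremely difficult to disperse unharmed. You would risk having few cells, with leaky membranes that distort uptake.

Here is the schedule I suggest.

1. From day 0 to about day 10, expand as normal.
2. For the next seven days, include TRULI along with CHIR99021, the growth factors and your usual inhibitors, renewing the medium every two to three days. Begin at 10 µM, which comes from other protocols and may need adjusting. The organoids should keep growing, though they will darken and some may stick down.
3. At harvest, fragment the domes in TrypLE, roughly 1 mL for each well of a six-well plate, and hold at 37°C. Pipette and check under the microscope every four minutes. Stop at a mostly single-cell suspension, which can take as long as thirty minutes.
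4. Stop the digestion with 10 mL of cold wash medium and spin at 400 × g for five minutes. Rewash if you see matrix.
5. Warm the cells again, run your uptake incubation, and distinguish the populations with AGER, an AT2 marker and a dead-cell stain.

Both cell types will share the tube. Bear in mind that the AGER-positive ones are largely transitional, so their transport may differ from that of mature AT1 cells.

Spend a few wells on validation. Better health has been judged from morphology, growth and handling only, in a medium with heregulin-1 replacing EGF, and surface AGER labelling needs testing in your hands. Select the dose and digestion time by live AGER-positive singlets per dome, and stain undigested organoids for AGER and SFTPC to reveal anything the enzyme removes.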